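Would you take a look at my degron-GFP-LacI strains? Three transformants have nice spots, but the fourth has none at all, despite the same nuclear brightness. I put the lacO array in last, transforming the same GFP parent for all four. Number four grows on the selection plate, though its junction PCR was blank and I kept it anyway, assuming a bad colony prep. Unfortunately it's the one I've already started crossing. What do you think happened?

Number four most likely has the marker but no array. The GFP parent is shared and the nucleus is just as bright, so the blank junction PCR was probably a true result. The marker may have integrated elsewhere without the repeats, or repaired the mutant marker allele in your parent. Less likely, the array went in correctly but collapsed by recombination and the PCR failed by coincidence.

Make clean genomic DNA and test both junctions and the empty locus, alongside the parent and a good transformant, with an unrelated amplicon to check the prep. An intact empty-locus band means it never integrated there. Correct junctions would point to collapse, which a Southern could confirm, since PCR across the repeats is unreliable.

I wouldn't wait for that, though. Restart the cross today with one of the three good strains, or two in parallel, once you've checked that their junctions are right. Crossing won't restore a missing array, and following the marker in number four could give you progeny that look correct on plates and never show a spot.

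Freeze the good ones now, and check for spots in the segregants you keep, because lacO arrays can shrink during growth and meiosis.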